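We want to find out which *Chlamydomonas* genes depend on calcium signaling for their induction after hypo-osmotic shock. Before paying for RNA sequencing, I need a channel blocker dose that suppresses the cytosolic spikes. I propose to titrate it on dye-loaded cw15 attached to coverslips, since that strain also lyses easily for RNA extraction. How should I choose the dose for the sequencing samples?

An inhibition curve comes from losing spikes that untreated cells would produce, and wall-deficient cw15 produces none detectably under this shock, despite its salt sensitivity. Every dose would look effective. Use walled CC125, where roughly half or more respond.

Shock with deionized water plus 50 µM CaCl₂. Count multi-frame rises above 3% in the smoothed, baseline-corrected Oregon Green BAPTA/Texas Red ratio, keeping signal-to-noise at 10 or higher. Choose the lowest dose that suppresses spiking while vehicle controls still respond, and prepare your RNA from CC125 too.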